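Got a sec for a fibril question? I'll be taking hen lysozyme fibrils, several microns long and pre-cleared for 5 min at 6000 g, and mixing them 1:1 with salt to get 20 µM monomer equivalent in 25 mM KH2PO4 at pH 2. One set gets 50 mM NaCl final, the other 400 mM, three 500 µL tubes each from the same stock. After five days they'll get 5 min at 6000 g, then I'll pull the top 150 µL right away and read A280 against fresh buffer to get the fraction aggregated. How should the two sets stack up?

At pH 2, a lysozyme fibril carries a large positive charge and repels its neighbours. After mixing to 50 mM NaCl, its screening length is roughly 1 nm, and most encounters should end with the fibrils moving apart. At 400 mM, that length falls to roughly 0.5 nm and chloride association further weakens repulsion, so contacts are much more likely to stick. Five days allows many encounters and the growth of large flocs, while the acidic conditions favour the fibrils remaining intact.

The final spin could conceivably pellet free fibrils or press them into clumps, creating apparent aggregation. To matter, it would have to clear the top few millimetres of liquid. A single fibril is long but very thin, with a sedimentation coefficient of roughly tens to a hundred Svedbergs, so five minutes at 6000 g moves it only about 0.2 mm or less. That barely concentrates the fibrils, and any packing at the bottom lies well below the sample. These fibrils have also already stayed suspended through an identical spin. Large flocs sediment much faster, and immediate sampling leaves little opportunity for remixing, so the readout should reflect the state reached during incubation.

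The 400 mM tubes should therefore show clearly lower supernatant A280 and a much higher aggregated fraction. The 50 mM tubes should stay near their starting absorbance, roughly 0.75 in a 1 cm path plus some scattering. The fraction aggregated is one minus the ratio of supernatant A280 to the starting A280 at the same dilution.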